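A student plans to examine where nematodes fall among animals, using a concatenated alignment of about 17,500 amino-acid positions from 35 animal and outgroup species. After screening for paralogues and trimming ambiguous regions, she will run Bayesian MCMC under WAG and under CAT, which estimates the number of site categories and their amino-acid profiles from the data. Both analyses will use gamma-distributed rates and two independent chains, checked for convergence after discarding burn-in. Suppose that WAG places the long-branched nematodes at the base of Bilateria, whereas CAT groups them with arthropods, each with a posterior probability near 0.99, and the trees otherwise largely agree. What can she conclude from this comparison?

The telling detail is that WAG puts a long branch near the outgroup, exactly where long-branch attraction would pull it. WAG gives every site the same amino-acid frequencies, although most real sites tolerate only a few residues. It therefore underestimates repeated substitutions and can mistake convergence for shared ancestry. Gamma rates do not fix this, whereas CAT's site profiles address it directly.

Could CAT's many parameters simply be fitting noise? That would require poorly supported profiles to dominate the inference. Here, profiles are shared across 17,500 positions, the prior discourages unnecessary categories, and MCMC averages over their uncertainty instead of selecting one best fit. Overfitting is therefore an unlikely explanation for a strongly supported shift in the very lineage most vulnerable to saturation.

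She can conclude that nematode placement depends on the substitution model, and that the pattern favours nematodes grouping with arthropods, as in Ecdysozoa, with the basal position probably a long-branch artefact. The two values of 0.99 cannot themselves decide the matter, because each is conditional on its model. With converged chains, such confident disagreement points to systematic error in at least one analysis. Her preference for CAT thus rests on its more realistic treatment of sites and the direction of the shift, while a formal claim that it fits better would need a model comparison such as cross-validation.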